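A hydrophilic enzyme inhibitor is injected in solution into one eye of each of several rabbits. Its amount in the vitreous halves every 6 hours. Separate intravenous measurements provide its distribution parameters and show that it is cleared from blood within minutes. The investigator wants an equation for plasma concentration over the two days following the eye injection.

The 6-hour half-life times only departure from the vitreous: A = dose·exp(−k1·t). If drug then crosses an intermediate pool, dB/dt = k1·A − k2·B, and the systemic model receives k2·B instead of k1·A. For equal rates, that input is dose·k1²·t·exp(−k1·t), which peaks at 1/k1, about 9 hours. Plasma follows closely, peaking far later than direct transfer predicts.

Because reports of this delay are mixed, simulate both inputs and test them by sampling densely from the first hour through 18 hours, continuing to 48. Fit k2 to those concentrations, holding k1 and the systemic parameters fixed.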